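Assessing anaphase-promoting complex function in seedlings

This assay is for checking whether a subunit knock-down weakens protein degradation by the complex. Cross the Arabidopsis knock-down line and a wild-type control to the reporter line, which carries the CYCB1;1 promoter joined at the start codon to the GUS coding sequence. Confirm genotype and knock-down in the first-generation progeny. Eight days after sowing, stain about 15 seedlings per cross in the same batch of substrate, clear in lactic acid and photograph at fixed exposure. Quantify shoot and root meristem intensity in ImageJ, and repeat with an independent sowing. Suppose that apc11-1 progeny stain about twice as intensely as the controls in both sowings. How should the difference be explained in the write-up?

The reporter joins the promoter to GUS at the start codon, so the enzyme contains none of the cyclin's N-terminal region, including its destruction box. The anaphase-promoting complex needs such a degron to recognise a substrate. This GUS is therefore stable whether or not the complex works, and the staining cannot measure its degradation activity.

The twofold difference is reproducible, but it reflects CYCB1;1 promoter activity and the number of cells expressing the reporter. A weakened complex could raise these indirectly by holding cells in G2/M. So could altered meristem organisation or DNA damage signalling, which induces this promoter.

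Write that apc11-1 progeny show roughly twice the staining from a CYCB1;1 transcriptional reporter, consistent with increased expression or more cells in G2/M. Do not describe it as cyclin stabilisation. To test degradation, repeat the crosses with a CYCB1;1 destruction-box–GUS fusion, normalised to reporter mRNA and compared with a mutated-box control, or follow the loss of fluorescently tagged cyclin through mitosis.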